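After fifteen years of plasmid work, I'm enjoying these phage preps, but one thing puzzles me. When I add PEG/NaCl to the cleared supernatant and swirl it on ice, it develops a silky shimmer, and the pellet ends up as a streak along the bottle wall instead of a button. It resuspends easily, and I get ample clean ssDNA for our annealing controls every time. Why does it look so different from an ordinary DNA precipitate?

What you are precipitating at that stage is whole phage particles, and their shape produces the shimmer. It is normal, and usually a sign of a good yield.

Each particle is a fairly stiff filament about 6 to 7 nm wide and up to a micron or so long, depending on the length of the DNA packaged inside. PEG is excluded from the narrow space between neighboring filaments, so osmotic pressure pushes them together, while the salt screens the charges that would keep them apart. Rods pack best side by side, and they gather into elongated bundles with liquid crystalline order. When you swirl the bottle, the bundles line up with the flow, and regions pointing in different directions scatter light differently. Pearlescent shampoo gets its sheen in much the same way, from tiny crystals aligned by flow.

Plasmid DNA in alcohol behaves differently because it is flexible on that scale. It collapses into irregular, tangled aggregates along with some salt, so you see a plain haze or flecks with no shared orientation to catch the light.

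The streak comes mostly from the centrifuge geometry. In a fixed-angle rotor, particles travel outward, hit the wall, and then have to slide down it to form a button. The fine, slightly sticky phage precipitate tends to stay where it lands, particularly on the long wall of a large bottle. A swinging-bucket rotor would collect it at the bottom. It resuspends easily because the particles are still intact and hydrated, and they separate again once the PEG is diluted away.

With ample clean ssDNA every time, you have nothing to change. Just mark the outward side of the bottle before spinning and rinse that whole wall when resuspending, since a nearly invisible film can hold a good share of the phage. For fun, tilt a concentrated suspension in a glass tube between crossed polarizers, and you may see it light up as the filaments align.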